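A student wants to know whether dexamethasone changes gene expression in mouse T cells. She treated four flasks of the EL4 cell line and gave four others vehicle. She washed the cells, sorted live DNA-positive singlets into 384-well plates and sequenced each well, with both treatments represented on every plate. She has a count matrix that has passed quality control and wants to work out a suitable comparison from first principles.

Write a well's expected counts as depth multiplied by each gene's share of the captured RNA. In sorts from blood, that RNA often includes globin from red cells that slip through the DNA gate beside a leukocyte, so the model needs a globin covariate. EL4 cultures contain no red cells, and that term drops out.

Dividing by depth therefore estimates the sorted cell's own expression. Because treatment was applied to flasks, sum the counts within each flask, normalise for library size and test treatment with the usual negative binomial model.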